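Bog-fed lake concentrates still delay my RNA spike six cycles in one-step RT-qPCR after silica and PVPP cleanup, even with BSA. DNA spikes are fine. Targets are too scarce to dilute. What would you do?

I'd add T4 gene 32 protein (gp32) first, then try a more inhibitor-tolerant reverse transcriptase and a cleanup designed for humics if needed. Normal DNA spikes put the problem at the RNA or RT stage, and peat-derived humic and fulvic acids, which can survive both silica and PVPP, are the likeliest cause. RNase carryover is a distant second.

To tell them apart, incubate a strong RNA spike in neat extract for 30 minutes at 37 °C, dilute it 1:100, and compare it with the same amount added after dilution. Matching Cts point to inhibition. If the incubated spike is later, repurify with a guanidine-based kit and add RNase inhibitor at about 1 U/µL.

For inhibition, I'd work through these using your worst extract:

1. Add gp32 to the one-step master mix, starting at 25 ng/µL final, with non-acetylated BSA at 400 ng/µL. It binds single-stranded nucleic acids and probably assists the RT, so it can recover several cycles where BSA doesn't, without dilution. It doesn't help with every water or kit, so compare no additive, BSA, gp32 and both in triplicate, spiking your target RNA into extract and water. Use the chosen mix for standards too.
2. Try a two-step reaction with SuperScript IV or Maxima H Minus, using about 5 µL of extract per 20 µL. Keep the cDNA to around 10 to 20% of the qPCR and run several wells to make up the sensitivity. If you need to stay one-step, try a tolerant mix such as TaqMan Fast Virus.
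3. Pass the extract through a Zymo OneStep PCR Inhibitor Removal column, which barely changes its volume. If color remains, try RNA SPRI beads at 1.8 volumes or a Sephadex G-200 spin column. Avoid alcohol precipitation, since humics come down too.
4. If those fail, re-extract the concentrate with a soil RNA kit such as RNeasy PowerSoil Total RNA. For future samples, try concentrating less water, because the humics concentrate along with your targets.

Spike separate aliquots before and after cleanup so you can see losses as well as inhibition, and aim for a delay under one cycle. I'd also retest 1:2 and 1:4 dilutions after cleanup. Six cycles is roughly a 64-fold loss, so a small dilution can actually improve detection. Keep checking every sample, and until the spike recovers, treat nondetects as inconclusive.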